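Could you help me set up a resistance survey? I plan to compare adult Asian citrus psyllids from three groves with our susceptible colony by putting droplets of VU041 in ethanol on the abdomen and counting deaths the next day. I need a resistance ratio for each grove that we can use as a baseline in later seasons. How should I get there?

Change the vehicle first, because each ratio needs two measurable median lethal doses (LD50s). In ethanol alone, VU041 can look inactive against these psyllids even at high doses, so susceptible insects could survive too. Adding 0.01% Tween-80 makes it more than ten times as potent.

Bring 100 µL of Tween-80 to 10 mL with absolute ethanol, then dilute that a hundredfold in ethanol. Dissolve VU041 in this vehicle at 1.5 mg/mL and make four serial threefold dilutions in it. Apply 200 nL to each chilled adult, giving a top dose of 300 ng. For every population, treat three cohorts with ten insects per dose.

Give each population its own control with the same Tween-80 vehicle, expecting under 10% mortality. At 24 hours, calculate (T − C)/(1 − C), where T and C are the treated and control proportions dead. Fit the curves and divide each grove's LD50 by the colony's.

Record the vehicle beside every estimate, and use 0.01% Tween-80 for all populations in every season.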